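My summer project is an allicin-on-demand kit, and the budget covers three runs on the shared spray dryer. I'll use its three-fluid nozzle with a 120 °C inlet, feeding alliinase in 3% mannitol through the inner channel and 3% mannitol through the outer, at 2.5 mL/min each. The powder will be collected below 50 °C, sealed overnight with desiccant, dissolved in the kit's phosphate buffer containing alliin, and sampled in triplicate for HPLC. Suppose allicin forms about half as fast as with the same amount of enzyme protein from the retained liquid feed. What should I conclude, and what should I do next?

A factor of two first makes us suspect dilution, since the outer stream doubles the liquid and roughly halves the enzyme content of the powder. But we are comparing equal amounts of enzyme protein, so that is already accounted for, as is powder lost in the dryer. With the same buffer, alliin and early sampling times, we have a real loss of activity per unit protein, although triplicate samples describe only one batch.

We might blame the 120 °C inlet, yet evaporation keeps wet droplets much cooler, and collection is below 50 °C. Heat remains possible without being our best suspect. The outer stream looks protective, but forming a shell generally depends on material that diffuses slowly or sets quickly. We have the same small, soluble molecule in two miscible streams, so we should expect considerable mixing and little protection from the air surface.

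More seriously, a drying carrier protects protein by staying around it as an amorphous glass. Mannitol readily crystallizes, which makes a handsome powder but can exclude the enzyme just as its water disappears. Overnight desiccant would not undo that. Alliinase could also lose its pyridoxal phosphate cofactor, though the cofactor is not volatile and its release may simply follow damage to the protein. Crystallization is our leading explanation, but this result alone cannot separate it from damage during atomization.

We should conclude that this formulation and process preserve about half the activity, without yet blaming temperature. For run two, we will replace mannitol with 3% trehalose in both channels, keep the settings unchanged, seal the powder promptly and repeat the comparison with its own retained feed. A clear improvement would let us use the last run to confirm it, while another halving would direct that run toward gentler atomization.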